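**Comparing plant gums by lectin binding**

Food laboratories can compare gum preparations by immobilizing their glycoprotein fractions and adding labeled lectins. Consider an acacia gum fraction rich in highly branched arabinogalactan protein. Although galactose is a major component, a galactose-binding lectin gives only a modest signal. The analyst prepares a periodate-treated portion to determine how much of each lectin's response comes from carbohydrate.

Each signal arises from the sugars a lectin can reach. Periodate damages residues with vicinal diols but spares the 3-linked galactan backbone. It may therefore weaken one lectin's binding while strengthening another's, possibly by opening access to that backbone. Treated gum cannot be assumed to be a carbohydrate-free blank.

Because the direction is uncertain for any given gum, test every lectin across several periodate doses beside mock-treated material. Reduce residual aldehydes, and verify any gain with competing sugar and an oxidized nonbinding glycoprotein. Persistent binding alone never demonstrates glycan independence.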